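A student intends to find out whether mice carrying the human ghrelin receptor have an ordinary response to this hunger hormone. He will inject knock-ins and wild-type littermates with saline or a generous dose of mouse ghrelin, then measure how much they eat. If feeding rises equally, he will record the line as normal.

Equal responses to a large dose can conceal unequal sensitivity.

**1. Why does that matter here?** Humanizing a receptor can leave a deficit that appears only at low doses, so this line needs checking.

**2. What should he inject?** Both genotypes should get vehicle, a low dose of mouse ghrelin that works in littermates, and five times that dose.

**3. How should he judge the outcome?** He should test the genotype-by-dose interaction. A weaker knock-in response at just the low dose means reduced sensitivity, whereas matching submaximal responses mean normal sensitivity to ghrelin.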